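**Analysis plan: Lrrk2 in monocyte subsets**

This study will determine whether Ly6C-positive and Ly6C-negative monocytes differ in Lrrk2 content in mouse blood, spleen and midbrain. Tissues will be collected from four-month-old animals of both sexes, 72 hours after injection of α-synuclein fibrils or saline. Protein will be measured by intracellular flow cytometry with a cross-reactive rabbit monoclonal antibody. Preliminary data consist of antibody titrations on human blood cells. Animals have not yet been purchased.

The primary analysis should use BAC transgenic mice that overexpress wild-type mouse Lrrk2 from its native promoter (JAX 012466), with knockouts in each staining batch. Ordinary mice risk yielding no specific signal with any clone, because their cultured macrophages contain only about one-fifth of the human amount. The transgene approximately closes that gap.

As support for this design is limited, a spleen pilot will first test transgenics and nontransgenic littermates against knockouts. If only transgenics are resolved, endogenous protein will be recorded as below detection. If neither group is resolved, staining will be corrected before surgery begins.

The outcome will be transgenic median fluorescence minus the knockout median for the same population, tissue and run. Brain infiltrates will be defined as live CD11b-positive, CD45-high, Ly6G-negative cells and divided by Ly6C. Subsets and tissues will be compared within animals, recognizing that saline-injected brains may supply very few monocytes.

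All estimates will be reported as coming from an overexpression model, in which cell behavior may differ. Claims about native abundance will require immunoblots of sorted cells.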